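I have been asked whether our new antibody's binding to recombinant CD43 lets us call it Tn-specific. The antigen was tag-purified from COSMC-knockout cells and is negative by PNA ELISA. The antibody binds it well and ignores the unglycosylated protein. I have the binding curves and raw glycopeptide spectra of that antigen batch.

These spectra come from cells that lack a chaperone but retain the synthase gene, so minor core 1 could survive, undetected by PNA, and account for the binding. A Tn-only search would conceal that. I will allow Hex1HexNAc1 (+365.1322 Da) together with HexNAc (+203.0794 Da) on serine and threonine. Findings elsewhere vary, so I must check this batch for 162.0528 Da shifts and m/z 366.140. Before attributing binding to Tn, I need antigen without core 1, so I will retest on verified CD43 from a C1GALT1 knockout.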